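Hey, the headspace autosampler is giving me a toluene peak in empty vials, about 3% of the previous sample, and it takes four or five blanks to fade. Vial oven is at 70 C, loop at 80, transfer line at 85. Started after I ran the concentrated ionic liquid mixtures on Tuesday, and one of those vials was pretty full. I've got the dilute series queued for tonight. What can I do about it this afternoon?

My best bet is that the full vial put ionic liquid on or into the needle, where it holds toluene and releases it slowly. It won't evaporate, so it needs washing out. Your loop and line are also cool enough to add to the carryover.

I'd work in this order:

- Run a GC blank without the sampler, then a fresh vial capped away from the toluene. A peak in the first points to the inlet or gas supply. If only the vial shows it, suspect the sampler.
- Cool and depressurize the sampler, then remove the needle following the manual. Rinse it with water if your liquid is water-miscible, then methanol, and dry it with nitrogen. Fit a spare if you have one, and replace any wet seals. If residue has travelled further, rinse or swap the loop too. Do this before heating, which can bake it on.
- Bake the loop, valve and line at about 150 C for an hour with purge gas flowing, within their rated limits.
- For tonight, set the loop to about 120 C and the line to 130 C. Leave the vial oven at 70 C to preserve your equilibrium conditions, and rerun the standards because a hotter loop changes the response.
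- Increase the post-injection purge to two or three minutes and check that gas actually leaves the vent, since a restricted vent also causes carryover.

Then run your highest standard for tonight followed by three blanks. I'd go ahead if the first blank is below about 1% of your smallest expected sample peak. Run from low to high concentration with occasional blanks, and keep vials no more than half full.

If carryover stays near 3%, the valve or transfer line probably needs cleaning or replacing. In that case, postpone the series or inject manually with a warmed gas-tight syringe, since subtracting a changing blank is unreliable.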